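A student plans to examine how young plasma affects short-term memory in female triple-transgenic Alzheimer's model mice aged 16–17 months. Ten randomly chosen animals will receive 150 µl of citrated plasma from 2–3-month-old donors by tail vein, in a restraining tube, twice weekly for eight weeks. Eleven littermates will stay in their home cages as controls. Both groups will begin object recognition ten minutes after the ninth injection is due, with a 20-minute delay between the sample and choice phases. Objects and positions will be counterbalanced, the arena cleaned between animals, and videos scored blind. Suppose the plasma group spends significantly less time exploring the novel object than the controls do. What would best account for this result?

Acute stress from the injection procedure is the best explanation, and the result would not show that plasma impairs memory.

Could the groups differ in anxiety or activity? Here that is likely, because only the treated mice are restrained and injected, just ten minutes before testing. Corticosterone stays raised for tens of minutes, spanning the sample phase and probably the choice phase. Stressed mice may explore less, learn the objects poorly and avoid novelty. Counterbalancing and blind scoring cannot remove this difference.

The student should give controls identical citrate-saline injections, test both groups at least a day after dosing, and compare the novel object's share of exploration alongside total exploration and distance travelled.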